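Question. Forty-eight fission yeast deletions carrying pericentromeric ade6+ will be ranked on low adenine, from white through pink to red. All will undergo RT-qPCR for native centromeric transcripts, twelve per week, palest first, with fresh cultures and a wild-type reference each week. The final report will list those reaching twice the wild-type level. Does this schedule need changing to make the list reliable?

Model answer. Drift between weeks is the obvious concern, but each batch has its own reference.

The ranking relies on slight shifts in an indirect readout, which can mislead if other processes also move it. Pinkness is a poor guide to partial silencing defects, probably because many deletions affect pigment independently. When a shortlist is needed, it is therefore better to take the top two of four growth classes without adenine, regardless of colour.

For that weakness to change this report, however, colour would have to decide which strains are tested or called positive. It decides neither. A misleading pink may be measured in week one and a real mutant in week four, but both face the same transcript threshold. Keep the schedule, complete the four batches, and report every strain at or above twice wild type.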